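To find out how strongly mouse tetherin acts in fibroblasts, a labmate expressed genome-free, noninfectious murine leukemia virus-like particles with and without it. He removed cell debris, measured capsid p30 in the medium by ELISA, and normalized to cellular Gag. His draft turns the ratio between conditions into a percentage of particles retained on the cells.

That percentage should be removed, because the ratio probably gives only the minimum effect on release. With tetherin present, most p30 in the medium may lie outside particles. For p24, 5–8-fold in medium can mean something like 20–40-fold in pellets, but experience is mixed and those numbers cannot correct p30 data. Check directly by sedimenting matched volumes (23,000 g, three hours). Make sure sedimented and unsedimented p30 sum to the starting amount, then report control over tetherin pellet p30, keeping the cellular Gag normalization.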